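Why should an effective reagent look feeble in a mixture? Certain fungicides block a respiratory enzyme at the site where it binds quinone, an electron carrier. An assay supplemented with quinone understates their potency, because the supplement contests that site.

Similarly, broken DNA can be marked by enzymatically attaching fluorescent nucleotides. Natural nucleotides in the mixture are probably attached much faster, so some breaks stay dark and go uncounted. In both cases, performance depends on what else wants the same position.

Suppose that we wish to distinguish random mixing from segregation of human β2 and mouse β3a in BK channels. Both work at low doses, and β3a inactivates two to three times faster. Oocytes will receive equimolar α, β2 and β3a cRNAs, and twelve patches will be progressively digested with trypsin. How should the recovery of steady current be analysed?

Here again two occupants seek the same positions, so supply need not predict occupancy. That β3a is the loser, like the fungicide and the dye, has to be learned as a fact, and remains unexplained. Equimolar currents resemble those of β2 alone. Setting the β2 fraction to one half would misrepresent both models, and the fits might not converge.

The analysis therefore begins at injection. The rival cannot be omitted, as added quinone can, so it must be outnumbered. Keep β2:α near 1:1 and use β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24 in one batch. From the injected amounts, write the effective β2 fraction as p = sQ2/(sQ2 + Q3). Take digestion rates from single-β controls, fit each model to all ratios with only the shared advantage s free, and then compare residuals at every ratio.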